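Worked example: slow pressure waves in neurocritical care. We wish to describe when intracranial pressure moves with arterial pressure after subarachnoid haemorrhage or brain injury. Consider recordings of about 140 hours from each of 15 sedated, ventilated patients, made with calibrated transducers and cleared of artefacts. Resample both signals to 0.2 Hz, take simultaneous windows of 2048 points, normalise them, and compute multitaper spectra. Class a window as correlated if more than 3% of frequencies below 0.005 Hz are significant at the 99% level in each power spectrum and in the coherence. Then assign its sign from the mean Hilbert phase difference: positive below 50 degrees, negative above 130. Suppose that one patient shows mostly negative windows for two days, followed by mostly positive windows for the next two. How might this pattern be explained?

Let's stand where a cerebral arteriole stands. Arterial pressure rises over a few minutes, and if our smooth muscle is working, we constrict within seconds to tens of seconds. Cerebral blood volume falls, and in a tight skull intracranial pressure falls with it. If we have lost that reactivity, or are already fully dilated, we stretch passively and both pressures rise together. The waves being analysed last over 200 seconds, so we have ample time to respond.

Could chance imitate this? Each window spans about 2.8 hours and has about 51 frequencies in the band, so just two can pass the 3% rule. Multitaper smoothing also links neighbouring frequencies, so occasional false windows are plausible. But each frequency must pass in both spectra and in coherence, and the window must then meet a phase limit. Two days hold about 17 non-overlapping windows, and chance hits would be scattered, with no reason to favour one sign for two days and then the other. They cannot reasonably explain this pattern.

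We also experience suction, turning, and changes in carbon dioxide and sedation, which can move both pressures together. Isolated events would affect a few windows, though, rather than days of them. A sustained change in ventilation, drugs or drainage deserves a look in the chart, partly because it could be what altered our reactivity.

The likeliest explanation is a real shift from active pressure reactivity to pressure-passive vessels, meaning that autoregulation has become impaired. In the first two days, vessels oppose arterial pressure changes, while in the next two, blood volume follows them, with larger intracranial swings if swelling has reduced compliance. Evolving oedema, ischaemia, vasospasm with exhausted downstream dilation, or perfusion pressure falling below the regulatory range could be responsible. We would check perfusion pressure, carbon dioxide, treatment changes and imaging around the transition to identify which.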